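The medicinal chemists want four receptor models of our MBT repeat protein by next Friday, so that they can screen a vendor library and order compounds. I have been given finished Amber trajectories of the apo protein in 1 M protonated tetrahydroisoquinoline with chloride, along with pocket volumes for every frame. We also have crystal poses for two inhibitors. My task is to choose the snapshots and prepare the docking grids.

Each snapshot records how the cage responded to the probes that could actually reach it. When aromatic probes gather into stacks, fewer are available, and ligand-ready shapes may seldom appear. Protonation doesn't rule this out, especially with molar chloride screening the charges. If I simply took the four largest pockets, I might hand over half-closed receptors that reject good compounds.

I'll therefore treat the existing runs as a pilot. Before choosing anything, I need probe cluster sizes and the radial distribution of aromatic ring centres. Well-mixed probes would let me use these frames. Enduring stacks and a strong 3.5–6 Å peak would mean rerunning, so I should find out today.

For a rerun, each probe gets a neutral dummy held at the centre of its benzene ring. The dummies interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with ε = 0.0001 kcal/mol and Rmin = 12 Å, written as 6 Å in Amber's Rmin/2 field. A 4 Å stack then costs roughly 53 kcal/mol. In ParmEd, I'll switch off the dummy's Lennard-Jones interactions with every other type, or it would drive the probe out of the very cage I want opened.

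I'll run ten replicas for 20 ns each and keep their second halves, after confirming that the stacking peak is absent and the distribution plateaus around one. Support for this recipe comes only from isoindoline in one force field, so I can't skip that confirmation. A separate pyrimidine series will give me other candidate shapes.

Only then will I cluster on the RMSD of the cage side chains. The useful models may sit in sparsely populated clusters, which I'll judge by volume, cross-cage distance and appearance. I'll build grids from those that redock an inhibitor within 2 Å, and tell the chemists that openings requiring several probes at once may be missing.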